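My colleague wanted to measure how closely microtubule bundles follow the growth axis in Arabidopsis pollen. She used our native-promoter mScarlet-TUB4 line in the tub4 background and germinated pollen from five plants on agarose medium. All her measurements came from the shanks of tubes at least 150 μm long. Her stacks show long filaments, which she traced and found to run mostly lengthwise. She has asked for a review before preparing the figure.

Her marker suits this measurement, and she can prepare the figure. Tagged tubulin falls short when a project needs to see inside Arabidopsis grains, where its fluorescence stays largely diffuse although microtubules are present. Following hydration or the lead-up to germination would therefore call for a LAT52-driven MAP4 microtubule-binding domain.

She measured only established tubes. TUB4 carrying mScarlet at its N-terminus labels microtubules at that stage, and long, lengthwise bundles are the expected shank pattern. There is no reason to make another line or repeat the imaging.

She should finish in the ordinary way. Each angle should be measured against the local tube axis, so that bends do not inflate the spread. She should then summarise angles by tube and by plant, and show the five plant values beside a representative image. The legend should give the fusion, the region sampled and the minimum tube length.

Pollen markers perform unevenly between labs, so she should check her traces against the raw stacks as she selects the panels.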